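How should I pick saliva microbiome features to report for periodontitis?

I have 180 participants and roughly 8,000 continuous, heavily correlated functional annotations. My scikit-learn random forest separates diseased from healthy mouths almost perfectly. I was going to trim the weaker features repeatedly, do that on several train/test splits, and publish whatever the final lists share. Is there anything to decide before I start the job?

Decide how you will rank features, since that can determine whether the lists share anything. Start with Gini importance averaged across forests. SHAP sounds more principled, but its selections tend to overlap less, and a single absence removes a feature from your intersection. AUC will not warn you.

Also, save every trimming round. With nearly perfect separation, a few annotations can carry the classifier long after other informative ones have gone.

Use ten splits, with 20 forests per training set, each given its own seed and validation subset. Take the mean of their `feature_importances_` and plot it from largest to smallest. Draw a straight line from first point to last, and cut where the curve sags farthest under it. Rerun on the higher-ranked features, for five rounds at most. Intersect the ten lists for each round. If the best median AUC comes with a minuscule intersection, examine rounds one and two.

Other groups' experience is mixed, so count how often each metric selects each feature using matching splits. Make sure the intersection plateaus as splits accumulate, and verify it in another cohort.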